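If you studied calcium signalling, you would assume that a channel mutant which abolishes measurable calcium entry should stop calcium oscillations. With ORAI pore mutants, many cells carry on spiking. An influx too small to see probably keeps their stores topped up.

If you built fluorescent reporters, you would expect darkness after changing an invariant base at a splice site. Yet with ideal flanking sequence many cells glow, probably because plentiful plasmid compensates for inefficient splicing. Each system has been weakened, and each needs surprisingly little to keep going.

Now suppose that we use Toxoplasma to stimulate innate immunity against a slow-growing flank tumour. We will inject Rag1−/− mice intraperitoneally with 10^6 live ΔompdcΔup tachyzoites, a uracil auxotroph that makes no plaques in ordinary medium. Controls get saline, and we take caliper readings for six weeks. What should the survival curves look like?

Notice that we have rounded another handicap down to zero, in a setting where a little activity goes a long way. Host uracil is probably our unseen influx, and the missing lymphocytes, like the plentiful plasmid, let a feeble process show. The analogy cannot give us the timing. That is a fact about this strain: without tumours, expect tenfold expansion by day 12 and deaths on days 14–21. So I would suspect that our treated mice will die first, hiding any benefit.

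An auxotroph can stay an auxotroph and still multiply in an animal. Before treating anything, find its rescue threshold beside cps1-1, which these mice reportedly survive. Use zero and 0.25–512 µM uracil, and count parasites per vacuole at 32 hours. Expect thresholds near 1 µM for our strain and 32 µM for cps1-1. Then pilot the more demanding strain in tumour-bearing mice for the full six weeks, with humane endpoints.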